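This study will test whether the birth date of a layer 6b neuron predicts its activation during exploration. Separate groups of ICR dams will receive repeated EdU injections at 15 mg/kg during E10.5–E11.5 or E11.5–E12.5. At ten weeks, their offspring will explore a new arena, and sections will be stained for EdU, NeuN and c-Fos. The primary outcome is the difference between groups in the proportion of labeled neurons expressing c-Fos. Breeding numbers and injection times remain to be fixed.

The comparison requires adults from both windows, so schedules will be chosen for perinatal survival before labeling coverage. Injecting both groups every four hours would look well matched, but would probably eliminate the later group through stillbirth and abandonment.

The earlier group will receive six injections four hours apart, with breeding increased to allow for losing roughly 40% of pups. The later group will receive four injections six hours apart. Because survival under the latter schedule is poorly quantified, pilot litters will be followed through nursing before numbers are finalized. Heavy losses will prompt fewer, more widely spaced injections.

Labeled subplate density at birth should be about five to six times that of single-injection controls. Adult coverage will be calculated as EdU and NeuN double-positive cells divided by all NeuN-positive cells within 50 µm above the white matter, at several rostrocaudal levels.

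The c-Fos proportions will then be compared with litter as the experimental unit. We will report survival and coverage alongside the result, noting that the groups differ in total dose and that their labeled populations can overlap.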